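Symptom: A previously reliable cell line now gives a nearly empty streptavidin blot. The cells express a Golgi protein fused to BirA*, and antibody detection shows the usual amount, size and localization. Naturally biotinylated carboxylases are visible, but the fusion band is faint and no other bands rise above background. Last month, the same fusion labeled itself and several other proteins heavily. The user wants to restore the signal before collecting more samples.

Treat this as a failure of the labeling reaction. A working fusion can look faint when the bait accepts biotin poorly, but it then still labels its neighbors. This fusion has already labeled itself heavily, so poor acceptance is not the cause, and switching baits will not help. Prepare fresh biotin, confirm its final concentration, and check the incubation time and temperature. Repeat beside an early-passage culture, loading a previously positive lysate as a detection control. If only the early passage recovers, replace the current culture.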